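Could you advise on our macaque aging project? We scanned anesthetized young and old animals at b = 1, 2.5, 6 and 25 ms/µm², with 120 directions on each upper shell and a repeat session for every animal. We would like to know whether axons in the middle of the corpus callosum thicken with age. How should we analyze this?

Aging also alters glia, so a repeatable radius increase could occur with unchanged axons. Build your plan around two estimates that should coincide if only axons contribute.

Fit each upper shell with spherical harmonics through order six, using a Rician likelihood. Divide the zeroth- and second-order norms by the unweighted signal to obtain the spherical mean (SM) and spherical variance (SV). Average within coherent callosal segments until SNR reaches about 100.

Calculate r⁴ = ln(y₁/y₂)/(κ₂ − κ₁) twice, using y = √b·SM and y = b^(3/2)·SV/(2bD∥ − 3). Here κ = 7γ²G²δ/(48D₀), γ is the gyromagnetic ratio, G and δ are pulse amplitude and duration, and D₀ ≈ 2.5 µm²/ms. Get axonal parallel diffusivity D∥ from a standard-model fit at b ≤ 6.

Within each age group, test the paired gap and compare it with session-to-session differences. Vary D∥ and simulate your noise before believing it.

If it persists, report both as effective radii. Cell bodies drop out of SV, yet thick glial processes can raise both estimates, generally SM faster. Blaming glia would still require independent evidence, such as histology.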